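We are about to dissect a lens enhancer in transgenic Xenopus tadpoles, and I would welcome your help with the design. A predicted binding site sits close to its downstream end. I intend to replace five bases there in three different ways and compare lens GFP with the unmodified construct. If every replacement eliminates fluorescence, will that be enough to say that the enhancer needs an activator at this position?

You will also need to see what happens with the region gone. In the mouse Shh limb enhancer, several replacements at one site eliminate reporter activity, whereas trimming off the end that contains it does not. The modified stretch likely obstructs the rest of that enhancer, so check yours for the same mismatch.

Make two downstream truncations, one just beyond the site and its flanks and one slightly deeper. Score them in the same tadpole batches as your other constructs. Dimming with both kinds of change backs your interpretation, although trimming also discards other sites.

If the trimmed enhancers still light the lens, turn the local segment around in both the normal and a mutant construct, and repeat with new endpoints. Fluorescence from both shows that the silencing depends on its surroundings.

Trimming could also remove a true activator site along with a repressor site that it counteracts. Mutate the adjacent sites by themselves and together with your replacement, above all if inversion leaves the lens dark. Brighter or recovered GFP suggests repression. Any claim that the distant regulation of a gene can spare this region needs an endogenous edit.

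Add both truncations to your first injections, and withhold the activator claim until you have scored them.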